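Dear colleague,

To find which plant carries a transposon insertion, geneticists amplify and sequence insertion boundaries from pooled samples. Some boundaries give abundant reads and others almost none, probably because their sequences amplify or align differently. Each behaves much the same in replicate pools, so a weak one stays weak.

People counting transfer RNA genes in draft bacterial genomes meet something similar. Repeats longer than their short reads fall out of the assembly, taking the genes along. Related genomes processed alike give reassuringly similar counts, all far too low.

In each case, a method repeats its own omissions faithfully. Now to your plan.

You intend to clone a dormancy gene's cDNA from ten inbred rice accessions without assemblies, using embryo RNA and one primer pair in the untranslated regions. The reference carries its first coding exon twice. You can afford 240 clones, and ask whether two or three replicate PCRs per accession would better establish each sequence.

Your replicates would resemble those pools and draft genomes. A transcript that amplifies badly would be the missing boundary or gene every time, and you would gain confidence in what might be the minor form.

Duplicated first exons with different 5′ untranslated regions can amplify so unequally that the primer settles the majority, inbreeding notwithstanding. Replication helps the insertion hunters, who need only establish presence, but you need to vary the reaction. Give every accession two non-overlapping forward primers from the start, each paired separately with your reverse primer. Twelve clones per reaction uses exactly your 240. Leave time to sequence the genomic locus wherever the tallies disagree, and identify each transcript's source copy before you settle on a sequence.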